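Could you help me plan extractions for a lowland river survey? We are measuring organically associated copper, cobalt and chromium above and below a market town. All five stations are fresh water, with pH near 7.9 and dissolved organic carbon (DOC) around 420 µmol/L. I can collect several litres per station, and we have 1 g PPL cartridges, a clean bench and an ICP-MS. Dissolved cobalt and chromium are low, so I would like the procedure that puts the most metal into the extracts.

Most people would first load the water at its own pH, to avoid breaking up the complexes. Unfortunately, most ligands are charged at pH 7.9 and are never captured. You will collect more by acidifying to pH 2, where the sorbent holds roughly fourfold more organic matter.

To predict the change in metal yield, multiply that carbon gain by the fold change in the extract's metal/carbon ratio. For copper, 4 × 0.5 gives a doubling despite the dissociation. Expect around four times the cobalt, and tens of times the chromium, which is hardly retained otherwise.

1. Filter each sample, keeping aliquots for DOC and total dissolved metals.
2. Bring the remainder to pH 2 with trace-metal-grade HCl. Confirm this by measurement, because it is the step that governs your yield.
3. Prepare the cartridge with methanol and then 0.01 M HCl.
4. Pass one litre through slowly, keeping within about 1 mmol carbon per gram of sorbent.
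5. Wash with two cartridge volumes of 0.01 M HCl, then dry with nitrogen.
6. Elute with 5 mL or more of methanol, and weigh the eluate to find its volume.
7. Take an aliquot to complete dryness, add 1 M nitric acid containing rhodium as internal standard, sonicate for 10–15 minutes and run the ICP-MS.
8. Subtract procedural blanks, which can be substantial for chromium, and divide by the dissolved metal loaded to obtain recovery. UV-digest before measuring totals with chelating resin, or cobalt may read severalfold low.

These gains have been established in few rivers. Before the survey, extract one station in replicate at both pH values and compare each element's yield and metal/carbon ratio.

Label your data as metal extractable by PPL at pH 2. Acid may move metals between ligands or promote chromium(VI) reduction, so test inorganic spikes if that would affect your conclusions about the town.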